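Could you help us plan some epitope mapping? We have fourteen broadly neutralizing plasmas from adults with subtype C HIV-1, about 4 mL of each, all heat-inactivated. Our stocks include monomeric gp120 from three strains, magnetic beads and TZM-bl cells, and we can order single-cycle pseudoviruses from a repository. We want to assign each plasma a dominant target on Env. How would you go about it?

Your gp120 is one piece of a larger assembly. A piece tested alone can lack contacts or a shape that its surroundings supply, so real partners may pass it by. A cell-surface receptor moved into detergent, for example, can stop activating one signalling partner under certain ligands, possibly through distortion, and resume in a lipid bilayer.

Your antibodies neutralize trimers on a virion. If you sorted plasmas by what monomer-coated beads remove, any that ignored the beads would seem to target the apex, the subunit interface or gp41. You would probably cross off the N332 glycan supersite, since its familiar monoclonals bind monomers.

Yet weak depletion by gp120 does not exclude N332. As many as half of N332-dependent broad plasmas can resist it, perhaps because they prefer trimers or because recombinant gp120 carries different glycans. Test all fourteen against single and double supersite glycan knockouts, each beside its parent pseudovirus. Look for titer losses in more than three backgrounds, preferably across subtypes, and let consistent losses outweigh failed adsorption. Laboratories differ on whether they see this mismatch, so compare the two results for each of your plasmas.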